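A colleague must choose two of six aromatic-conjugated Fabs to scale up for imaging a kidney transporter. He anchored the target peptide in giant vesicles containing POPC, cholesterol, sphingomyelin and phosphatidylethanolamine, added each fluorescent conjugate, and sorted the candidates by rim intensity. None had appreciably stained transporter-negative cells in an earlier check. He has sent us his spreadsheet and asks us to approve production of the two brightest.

Rim intensities like these combine epitope recognition with direct attachment to lipid. Cholesterol and phosphatidylethanolamine encourage the latter, probably because their small headgroups expose hydrophobic sites. Cells are probably shielded by their glycocalyx, so clean negative cells cannot validate bare vesicles. His ranking may simply reward stickiness.

Hold the order and repeat the measurement on coated vesicles. Make the same mixture without peptide, adding 0–5 mol% DSPE-PEG2000 and reducing the other lipids proportionally. Apply the conjugate that sticks most to bare vesicles at its working concentration. Measure equatorial intensity over background for at least 20 vesicles per level, and adopt the lowest level that matches unmodified Fab. Expect roughly 3 mol%, although that figure rests on a single Fab.

Then retest all six and their unmodified parent against no peptide, intact epitope and an alanine mutant lacking the critical residues. Rank only candidates that bind the intact epitope alone. Confirm the leaders on transporter-positive and negative cells before production, since the coat does not guarantee cellular affinities.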